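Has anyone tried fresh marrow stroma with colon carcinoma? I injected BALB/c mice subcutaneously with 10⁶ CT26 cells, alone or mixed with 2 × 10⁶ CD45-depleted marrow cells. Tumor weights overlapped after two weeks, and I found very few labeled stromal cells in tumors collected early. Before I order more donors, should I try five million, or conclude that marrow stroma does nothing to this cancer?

Calling the cells inactive would turn a result at one high dose into a claim about every dose. With fresh marrow stroma, a clear effect at one cell per ten tumor cells can shrink to very little at equal numbers and to nothing at your ratio of two. Try 10⁵ stromal cells before changing anything else.

1. Keep CT26 at 10⁶ and keep your simple, fresh preparation. Lowering CT26 with the same stroma would only raise the ratio further.

2. Run 0, 10⁵, 10⁶, and 2 × 10⁶ stromal cells in roughly twelve mice apiece, naming 10⁵ versus none as your primary test. An extra group at 3 × 10⁴ is worthwhile because the best dose may be smaller still.

3. Collect tumor weights after about two weeks, then reproduce your best dose with a new isolation.

4. Substitute the same number of CD45-positive cells or tumor-derived fibroblasts to see whether just any added cell has the effect.

5. Sort subsets only after you have suppression. The likely active cells lack CD31, particularly those that lack CD105 too, while CD31-positive cells are unlikely to help.

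6. Look for increased Ly6G-positive cells in the tumors. The effect appears to depend on them and can survive without T cells. To test this, give depleting antibody or isotype to both stroma-treated and tumor-only mice, since depletion alone can make tumors smaller.

Your low recovery does not justify five million. Stroma can be down to around one percent of the tumor within days and still affect its later size.

Treat this as something to verify in CT26. The dose pattern comes from a single group's melanoma model, experience elsewhere is mixed, and either ratio or absolute number could be what matters. Retitrate if you culture the cells or change their source, and do not extend the answer to established tumors. If every group is negative, report no detectable suppression at those particular doses.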